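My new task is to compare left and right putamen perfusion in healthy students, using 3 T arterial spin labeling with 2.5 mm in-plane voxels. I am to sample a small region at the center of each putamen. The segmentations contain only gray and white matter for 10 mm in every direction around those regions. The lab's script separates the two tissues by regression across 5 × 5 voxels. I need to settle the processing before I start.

The question I ask of this kind of script is whether its kernels take in cerebrospinal fluid. When they do, a two-tissue regression hands any signal in that space to the tissues, and adding a fluid term lowers the estimates beside ventricles and sulci. I would want that term for cortex or choroid plexus.

Here the kernel is 12.5 mm wide, so even its corners lie less than 9 mm from its center. That puts all of it within the margin containing only gray and white matter. There is practically no fluid space to hold signal from any source. A third column in the regression would be almost all zeros and would give me an unstable coefficient.

So I'll align the two fraction maps with the perfusion data and fit the difference signal by least squares as ΔM = pGM·mGM + pWM·mWM, with p for fractions and m for tissue signals. I'll convert mGM to flow, average it on each side, and make a paired comparison. The lab's script stays as it is.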